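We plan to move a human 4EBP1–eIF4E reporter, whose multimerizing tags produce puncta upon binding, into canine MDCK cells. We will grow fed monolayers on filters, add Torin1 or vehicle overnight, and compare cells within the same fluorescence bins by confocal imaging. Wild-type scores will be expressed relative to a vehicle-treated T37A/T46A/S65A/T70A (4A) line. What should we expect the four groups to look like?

Most people would worry that unequal expression drives clustering, but your fluorescence bins take care of that.

I would look instead at the assumption that a modified part has stopped responding altogether. Suppression is often partial, and a sensitive readout can turn the remainder into a sizeable signal. Fly geneticists meet this when they use the repressor Gal80 to shut off the activator Gal4: some neurons still light up, probably because they contain too little repressor.

For you, the remainder would be mTORC1's hold on 4A, probably through unmapped phosphorylation sites. Wild type should rise with Torin1, and I suspect 4A will too. Your denominator would then be too small, and inhibited wild type could exceed 100%.

In human lines, 4A can gain puncta under Torin1, making it neither an always-on standard nor a sound counter-screen. Reports are mixed and I can't vouch for MDCK, so let the treated and vehicle 4A groups settle it before you normalize. Begin with 50 nM for 12 hours, confirming that wild type responds. Also prepare 4EBP1 with every serine and threonine replaced by alanine, which gives constitutive puncta in human cells. Replacing the RAIP docking motif with alanines does too, on thinner evidence. Take as your denominator a construct that scores equally high with and without drug.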